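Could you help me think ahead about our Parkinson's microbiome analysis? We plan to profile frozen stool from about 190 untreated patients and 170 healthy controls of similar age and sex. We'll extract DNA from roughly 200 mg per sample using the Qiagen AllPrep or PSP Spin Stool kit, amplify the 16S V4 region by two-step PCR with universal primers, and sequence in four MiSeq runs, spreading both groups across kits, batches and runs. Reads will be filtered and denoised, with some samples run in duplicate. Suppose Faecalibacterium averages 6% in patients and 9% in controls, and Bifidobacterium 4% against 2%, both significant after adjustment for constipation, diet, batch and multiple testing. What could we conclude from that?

Your universal primers will amplify bacterial DNA from reagents and handling, so I would first ask whether that could produce these differences. Roughly 200 mg of stool contains on the order of ten billion bacteria or more, which swamps ordinary reagent background. Contamination would have to supply several percent of the reads, preferentially in one group, and these two abundant gut genera are not typical kit contaminants. With patients and controls spread across batches, that is very unlikely.

The kits are a larger source of bias, because they may recover tough-walled Bifidobacterium with different efficiencies. However, both groups pass through both kits, so this should mainly alter the absolute percentages and add scatter. To create the contrast, recovery would have to differ substantially by disease status within a kit. Harder stool in patients might affect extraction a little, but you have adjusted for constipation, and a twofold residual effect is implausible. Seeing the same direction within each kit would confirm that the bias largely cancels.

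You could conclude that untreated Parkinson's is associated with about a third lower relative abundance of Faecalibacterium and about twice the relative abundance of Bifidobacterium in stool, and that the association persists after accounting for measured diet, constipation and batch. Parkinson's medication cannot explain it in untreated patients. These are shares of the community, so they do not establish changes in cells per gram, nor whether the shifts contribute to the disease or follow from it.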